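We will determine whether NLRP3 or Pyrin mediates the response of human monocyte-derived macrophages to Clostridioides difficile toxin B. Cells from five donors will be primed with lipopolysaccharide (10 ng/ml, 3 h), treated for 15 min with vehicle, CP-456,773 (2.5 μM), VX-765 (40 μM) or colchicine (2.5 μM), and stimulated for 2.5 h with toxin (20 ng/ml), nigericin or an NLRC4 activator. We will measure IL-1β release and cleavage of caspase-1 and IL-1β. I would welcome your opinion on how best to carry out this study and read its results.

Could CP-456,773 suppress the toxin response independently of NLRP3? At 2.5 μM it is selective and spares Pyrin, and adding it after priming limits effects on pro-IL-1β production. General inhibition of caspase-1 or secretion would also appear in the NLRC4 arm, so misassignment is unlikely.

Run the study as planned, comparing each treatment with vehicle within donors. VX-765 should suppress all three responses, while CP-456,773 should block nigericin and spare NLRC4. With those controls behaving, loss of toxin-induced IL-1β release and cleavage with CP-456,773, but not colchicine, identifies NLRP3. The reverse pattern identifies Pyrin, and partial inhibition by each suggests that both may contribute.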